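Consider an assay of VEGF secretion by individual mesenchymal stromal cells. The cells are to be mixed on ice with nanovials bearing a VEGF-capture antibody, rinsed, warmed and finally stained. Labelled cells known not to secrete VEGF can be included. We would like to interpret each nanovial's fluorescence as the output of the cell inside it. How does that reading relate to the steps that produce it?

Washing leaves captured protein in place, so fluorescence equals warm-phase capture plus anything bound during shared loading, plus other background. Chilling needn't erase the second term: cultured human B cells that are IgM-positive acquire false IgG signal on ice, which soluble anti-IgG reduces. Free antibody should therefore precede loading, to shrink that term, and be washed out before warming, to spare the first. For VEGF, the benefit remains unestablished. Split a batch containing the non-secretors and load with and without soluble anti-VEGF. Keep the blocker if non-secretors dim while bright cells remain bright.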